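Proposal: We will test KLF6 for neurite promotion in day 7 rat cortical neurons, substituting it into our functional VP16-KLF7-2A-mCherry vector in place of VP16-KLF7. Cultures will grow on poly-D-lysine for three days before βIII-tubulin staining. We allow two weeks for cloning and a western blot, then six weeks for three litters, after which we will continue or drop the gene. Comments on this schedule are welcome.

Review: The schedule leads to a final decision about a native protein, but tests only an engineered version, in a format proven for a different family member. Engineering that one protein tolerates can impair the next. A blot won't necessarily reveal this, since it reports size and presence rather than function.

Your eighth week could therefore bring red cells, a convincing band and a small, nonsignificant gain, and you would drop an active gene. Although VP16-KLF7 works ahead of 2A-mCherry, KLF6 can forfeit roughly two thirds of its effect there. That estimate rests on limited evidence, and the loss is unexplained.

Please spend the cloning fortnight on untagged wildtype KLF6, stop codon included, in a CMV vector, and on a matching EBFP control. Deliver each with a separate EGFP plasmid, at one part reporter to four parts test or control, holding total DNA constant. Use the first culture to verify elevated KLF6 in green neurons. The six weeks can then stand, with at least 200 green neurons traced per condition and the decision based on culture means from all three litters.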